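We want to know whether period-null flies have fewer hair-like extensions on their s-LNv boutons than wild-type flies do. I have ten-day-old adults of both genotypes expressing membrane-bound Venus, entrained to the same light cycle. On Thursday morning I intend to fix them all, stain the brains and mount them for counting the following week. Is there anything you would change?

Yes, count in freshly dissected, unfixed brains. Fixation loses the many thin filopodia on these boutons while sparing overall shape, so both genotypes could look misleadingly smooth.

Dissect each brain in saline and image Venus directly, within a provisional 15 minutes, checking in a pilot that counts stay stable that long. Alternate genotypes at the same hour across several mornings. Match temperature and reporter copy number, as temperature and membrane labels may affect remodelling. Score filopodia blind, per bouton and per terminal, and use the number of brains as your sample size.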